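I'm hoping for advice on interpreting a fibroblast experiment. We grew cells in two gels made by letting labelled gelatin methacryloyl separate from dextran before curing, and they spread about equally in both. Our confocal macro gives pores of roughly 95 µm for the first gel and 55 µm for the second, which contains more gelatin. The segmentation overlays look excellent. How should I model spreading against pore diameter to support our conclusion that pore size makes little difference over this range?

Fitting that model now could declare pore size unimportant when you never actually varied it. Your second gel may have retained little gelatin droplets inside its pores as they enlarged. If the macro uses a distance transform, it measures up to those droplets, and a 95 µm pore could easily read as 55 µm. Your overlays would still look excellent.

Open both sets of stacks and check for bright spots in the dark spaces. If you find some, duplicate the masks, label the gelatin in 3D, and switch every piece wholly encircled by pore to the pore class. Leave connected struts alone and examine edge pieces individually. Rerun the macro on both gels. This remedy has a sound geometric basis but scant testing, so also measure across pores manually in each gel, ignoring the spots. Rely on those widths, declared as manual, if spots blend into walls.

If the size gap closes, you need gels with truly different pores. If it remains, model spreading against the corrected diameters, remembering that gelatin content also differs.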